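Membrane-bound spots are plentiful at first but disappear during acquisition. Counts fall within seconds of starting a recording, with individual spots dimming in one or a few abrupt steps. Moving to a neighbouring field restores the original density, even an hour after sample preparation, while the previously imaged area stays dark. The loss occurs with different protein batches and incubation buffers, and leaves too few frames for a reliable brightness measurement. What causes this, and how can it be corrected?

This is photobleaching. Abrupt steps are individual fluorophores going dark, and the intact neighbouring fields show that the sample is stable until illuminated. The lack of recovery means the spots are essentially immobile and aren't being replaced.

1. Reduce the laser power five- to tenfold, and use exposures of about 100 to 200 ms, which immobile spots tolerate well. Aim for at least 20 frames before a typical first step.

2. Remove oxygen to get more photons per dye. Use 2.5 mM protocatechuic acid with about 50 nM protocatechuate dioxygenase, plus 1 to 2 mM Trolox to suppress blinking, in a sealed chamber. Glucose oxidase, catalase and glucose also work, but acidify weak buffers. Both systems help organic dyes much more than fluorescent proteins.

3. Focus in one field, move to a fresh one with the shutter closed, and start recording before illuminating. For time courses, shutter between frames.

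4. If traces remain too short, switch to a more stable dye, such as Cy3B or JF646, checking that it doesn't stick to your membrane.

To confirm, halve the power, which should roughly double spot lifetime. Measure brightness from the first few fully illuminated frames, and keep recording until the spots vanish, because the final steps provide your single-fluorophore calibration.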